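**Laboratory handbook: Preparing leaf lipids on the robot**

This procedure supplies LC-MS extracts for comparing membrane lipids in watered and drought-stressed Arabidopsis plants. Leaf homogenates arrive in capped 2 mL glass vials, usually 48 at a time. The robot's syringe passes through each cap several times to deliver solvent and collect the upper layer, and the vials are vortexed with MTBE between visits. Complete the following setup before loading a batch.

1. Cap with plain, unbacked PTFE discs. Piercing fractures the facing of PTFE/silicone septa, letting MTBE leach polysiloxanes that can suppress lipid signals. Plain discs cut this background roughly a hundredfold.
2. Install a conical side-port needle (style 5), because blunt needles can core the discs and clog.
3. Add labeled standards first, keep vials near 4°C, and work promptly, because the discs do not reseal.
4. Check fully pierced and vortexed blanks for peaks 74.019 Da apart, because the benefit may vary between suppliers and intact septa hide the contamination.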